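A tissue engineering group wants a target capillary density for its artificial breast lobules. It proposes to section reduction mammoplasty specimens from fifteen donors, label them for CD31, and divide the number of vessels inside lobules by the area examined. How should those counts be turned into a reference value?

Check CD31 against CD36 on a few sections before setting any target. The reason follows from what a count contains.

Normal lobular capillaries can stain for CD36 while showing neither CD31 nor von Willebrand factor. Let area A contain P vessels positive for CD31 and Q positive only for CD36. Assuming no vessel escapes both stains, the density is (P + Q)/A, but CD31 reports P/A. The target thus falls short by the fraction m = Q/(P + Q), and adding donors cannot remove that error.

You cannot borrow m, because laboratories disagree in what they find. Measure it with a CD31, CD36 and laminin co-stain, trying both ordinary and more sensitive CD31 detection. Admit a structure to Q only if it has a laminin sheath and also a lumen, single-file red cells or continuity with a CD31-positive vessel. Leave out adipocytes, and count each vessel once.

If either CD31 protocol brings m near zero, use it for all fifteen donors. If neither does, adopt (P + Q)/A as the working target.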